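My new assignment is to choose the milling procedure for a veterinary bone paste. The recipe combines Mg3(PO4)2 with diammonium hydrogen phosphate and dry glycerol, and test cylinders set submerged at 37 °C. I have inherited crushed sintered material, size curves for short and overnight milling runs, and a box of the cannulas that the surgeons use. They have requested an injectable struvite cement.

Overnight milling appeals to me, but surface area only helps if water reaches it. Here water must first displace glycerol. Tight pores and a rapidly set skin would explain why fine powder produces mostly dittmarite, the drier hydrate, with no better conversion. I can't count on my cylinders being small enough to escape that.

My base will therefore be coarse. I'll sieve below 355 µm, dry-mill for about an hour, and look for a median near 13 µm by laser diffraction in isopropanol. I have no grounds for going coarser.

For the cannula, I'll prepare 3–4 µm powder separately and substitute up to about 25%. Every paste will have salt at 20% of powder mass and 2.95 g of powder per millilitre of glycerol. I need plateau forces, since they might all empty the syringe.

Rietveld fits on days three and seven will tell me how much struvite each addition costs. I'll take the coarsest mixture that injects and holds together acceptably, then retest stored syringes, which can stiffen within weeks.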